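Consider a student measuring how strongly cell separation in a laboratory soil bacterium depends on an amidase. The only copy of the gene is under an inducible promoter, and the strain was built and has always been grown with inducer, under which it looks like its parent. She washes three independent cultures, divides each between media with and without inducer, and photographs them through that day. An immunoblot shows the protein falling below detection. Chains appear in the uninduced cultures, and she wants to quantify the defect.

Compare each uninduced culture directly with its induced half at the same time points. Mount the cells gently, count cells per chain in randomly chosen fields, and include clumps. Report the whole distribution alongside growth, treating the three cultures as the replicates.

A strain's history sometimes makes such a direct reading unsafe. An amidase deletion mutant lives without the enzyme through construction and every later restreak, and within about five passages it may lose much of its defect while showing no suppressor on sequencing. Although the evidence for this is limited to one species, it justifies comparing fresh deletion isolates with their descendants.

This student's cells, however, had the enzyme until the morning of the experiment. Their earlier passages gave them no shortage to adapt to, and she is watching the defect as it first develops. She has no need to rebuild the strain or run a passage series. She should plot chain length and growth against time since washing, mark when the protein became undetectable, and report the result as the effect of depletion over that period.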